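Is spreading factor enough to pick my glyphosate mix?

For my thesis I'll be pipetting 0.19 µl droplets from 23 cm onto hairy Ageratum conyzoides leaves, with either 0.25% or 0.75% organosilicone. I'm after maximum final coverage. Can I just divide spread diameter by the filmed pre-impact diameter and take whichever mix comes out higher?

**Best answer:** No. In that system, 0.75% gives the lower factor but wets about a tenth to a third more leaf. The likeliest culprit is air bubbles inflating the pre-impact diameter.

Film about 20 droplets of each mix and look inside them. Bubbly ones can also burst into broad footprints, so if you spot any, try setting them aside or changing your pipetting. Weigh a batch to confirm equal liquid volumes, keep your 23 cm height, and photograph the settled footprints after the same wait. Pick the mix with the larger measured area.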